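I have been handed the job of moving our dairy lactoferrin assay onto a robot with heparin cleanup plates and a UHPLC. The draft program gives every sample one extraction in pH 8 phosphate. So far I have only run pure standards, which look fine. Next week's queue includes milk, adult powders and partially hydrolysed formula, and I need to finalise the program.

Automation won't reveal what the food holds back, so I'll spike each product and divide the increase by the amount added. Our buffer often works, but labs conflict on hydrolysed formula, and the cause hasn't been tested.

Under 90% recovery, I'll load pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, allowing two or three extraction cycles below 100 mg/100 g. Apparently capture survives that urea, the full combination works best, and drifting towards pH 8 costs recovery. That's just one lab's experience, so I'll rerun spikes on our plates.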